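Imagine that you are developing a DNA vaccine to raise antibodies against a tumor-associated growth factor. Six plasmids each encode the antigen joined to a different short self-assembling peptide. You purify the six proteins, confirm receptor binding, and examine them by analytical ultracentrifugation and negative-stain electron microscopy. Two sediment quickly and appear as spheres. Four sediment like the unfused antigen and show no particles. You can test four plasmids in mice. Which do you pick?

Most of you would take the two sphere formers and redesign the rest. But the centrifuge and the microscope saw purified protein from dilute buffer. Your mouse will make it in crowded tissue, where weak contacts might hold, or where the peptide might engage antigen-presenting cells. We have proved neither explanation, and examples are few, but a fusion with no visible assembly can substantially outperform plain antigen.

So give some places to those four, favoring varied peptides known to assemble elsewhere. For further hints, flow each protein over immobilized receptor and ask whether, across about six repeats, it washes off more slowly than equimolar unfused antigen. If you have spare mice, put comparably labeled fusion and unfused protein in opposite footpads and watch the draining nodes for at least three days, because day one can rank them backward. Neither hint is validated, so neither gets a veto.

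Then immunize, with a matched unfused plasmid as control, and compare titers and neutralization. Check expression too, since with DNA it can change the effective dose.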